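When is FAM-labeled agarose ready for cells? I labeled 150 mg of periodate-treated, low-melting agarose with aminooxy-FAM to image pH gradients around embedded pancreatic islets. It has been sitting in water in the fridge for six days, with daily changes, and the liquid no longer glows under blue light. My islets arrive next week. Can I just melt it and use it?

Dissolve it in DMSO, precipitate it with acetone and soak it overnight in acetone before it meets any islets. A bath can stop glowing while half or so of the gel's signal still comes from loose dye, which can skew gradients and affect cells.

Keep light out and use a solvent-resistant filter. Rinse with 100 mL water, 150 mL acetone and 5 mL DMSO. Give it about 90 minutes in 20 mL DMSO, until everything dissolves. Add acetone until no further dense solid appears, filter, rinse with 100 mL acetone and leave it in another 200 mL overnight. Filter again, rinse with 50 mL water followed by 100 mL acetone, and air-dry for two days.

Next, make a 1.5% gel in boiling water, let it set and run FRAP (fluorescence recovery after photobleaching). Bleach a few 10 µm spots about 100 µm above the glass. Give each 500 seconds and one an hour or two. If they fill back in at all, redo the cleanup.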